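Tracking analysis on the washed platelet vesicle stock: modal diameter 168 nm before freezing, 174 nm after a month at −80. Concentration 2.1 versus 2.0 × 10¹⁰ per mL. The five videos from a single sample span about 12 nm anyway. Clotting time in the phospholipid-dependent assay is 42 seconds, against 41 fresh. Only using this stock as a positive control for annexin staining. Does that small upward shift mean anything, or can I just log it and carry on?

You can log it and carry on. A 6 nm shift is half the spread you see between videos of a single sample, and the mode is a fairly noisy statistic in tracking analysis anyway. The 5% difference in concentration and the one second in clotting time are also within ordinary measurement variation.

The clotting time is the most relevant result for your purpose, because it depends on exposed phosphatidylserine, which is what annexin binds. Together, these figures give no sign that the stock has deteriorated, and there is no need to repeat the measurements.

Your entry could read: "After one month at −80 °C, mode 174 nm (fresh 168), concentration 2.0 × 10¹⁰ per mL (fresh 2.1), clotting time 42 s (fresh 41). No meaningful change, suitable as an annexin positive control."

Keep it in single-use aliquots if it isn't already, and thaw each the same way, briefly at 37 °C with gentle mixing. Noting the annexin-positive count and median fluorescence whenever you run it, at the same dilution and settings, will give you a stability record for no extra work.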